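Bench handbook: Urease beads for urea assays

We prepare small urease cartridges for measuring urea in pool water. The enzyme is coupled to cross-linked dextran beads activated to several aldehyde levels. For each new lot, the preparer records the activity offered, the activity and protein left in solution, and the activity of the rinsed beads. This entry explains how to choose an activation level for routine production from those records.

These readings arise as enzyme amines react with aldehydes, removing urease from solution, while distortion and slow diffusion lower its apparent activity on the beads. On hydrophobic supports such as lignin, the backbone also captures protein and probably inactivates it, making sparse activation risky. Dextran is hydrophilic and nearly inert, so choose in the customary way.

1. Compare lots coupled at the same protein loading and contact time, so that differences reflect activation.

2. Compute yield as (offered activity − unbound activity) / offered activity. On dextran, this reasonably tracks coupling through the aldehydes.

3. Divide the specific activity of bound urease by that of free urease, to see how much function survives attachment.

4. Select the lowest activation that delivers the required activity per gram of rinsed beads. Further bonds may distort the enzyme, and this backbone needs no masking.

5. Run a urea standard repeatedly to confirm a steady response. Go up one level if leakage or poor stability shortens cartridge life.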